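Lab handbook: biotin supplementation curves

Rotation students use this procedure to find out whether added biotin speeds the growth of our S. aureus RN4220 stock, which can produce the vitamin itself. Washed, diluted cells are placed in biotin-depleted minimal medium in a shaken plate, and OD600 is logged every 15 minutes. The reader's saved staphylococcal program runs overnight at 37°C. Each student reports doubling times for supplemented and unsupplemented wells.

Running the saved 37°C program is customary, but biotin's benefit can disappear at the optimum, where synthesis need not limit growth.

1. Compare zero and 4 nM biotin at 30°C, because an advantage is likelier there.
2. Record for about 40 hours, because cool, unsupplemented cultures grow slowly.
3. Calculate ln2/slope from ln(blank-corrected OD) against time, using only exponential growth so that lag does not distort doubling times.
4. Check our stock at 37°C too, since evidence across labs is mixed.
5. Label results with temperature and medium, because conclusions may not transfer.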